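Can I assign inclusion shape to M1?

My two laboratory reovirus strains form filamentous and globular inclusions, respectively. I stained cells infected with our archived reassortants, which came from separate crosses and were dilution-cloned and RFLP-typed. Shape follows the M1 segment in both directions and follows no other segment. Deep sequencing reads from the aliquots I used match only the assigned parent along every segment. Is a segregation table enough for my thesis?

Best answer: The usual approach is to match phenotype against digest genotype, and its weakness is that digests can overlook a second parental segment or new mutations. When bands are your only evidence, you need to sequence the tested stock and retest re-purified clones.

Your reads, however, come from the very aliquots you assayed and show one unchanged parental version of each segment. The association also holds reciprocally across separate crosses. Go ahead and tabulate segment origin against shape, and report that the trait maps to M1. Further purification is unnecessary.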